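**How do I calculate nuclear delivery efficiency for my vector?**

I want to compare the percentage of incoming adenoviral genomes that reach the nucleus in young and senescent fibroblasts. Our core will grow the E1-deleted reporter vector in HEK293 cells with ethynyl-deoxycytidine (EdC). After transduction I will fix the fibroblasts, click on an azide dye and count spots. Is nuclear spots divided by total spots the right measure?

Each spot comes from label incorporated in the producer cells, and HEK293 cells put too little EdC into adenoviral DNA to be useful. Your ratio is reasonable, but you would probably have almost nothing to count.

Ask for 50 µM 5-vinyl-2′-deoxyuridine from 4 hours postinfection to harvest. After fixation, detect it with the intercalating probe acridine orange–6-methyl-tetrazine (fresh, 50 µM in PBS, 4 hours, 37°C), because regular tetrazines miss it. Before calculating delivery, measure the labeled fraction of capsids, and use unlabeled vector to check that single genomes stand out against your fibroblasts' nuclear background.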